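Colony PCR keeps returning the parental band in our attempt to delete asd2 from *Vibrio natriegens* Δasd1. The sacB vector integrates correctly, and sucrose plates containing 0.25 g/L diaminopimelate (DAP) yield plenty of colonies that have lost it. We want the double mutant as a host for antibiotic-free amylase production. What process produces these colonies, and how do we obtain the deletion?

Deleting first and complementing later assumes that DAP feeding works, which it apparently does not in this species, possibly through poor import. Vector excision produces either parents or deletants. Mutant colonies therefore equal excision events multiplied by the deletion fraction multiplied by deletant survival. With survival near zero, further screening finds only parents.

Survival is thus the term to change. Introduce a compatible plasmid constitutively expressing asd1, without the asd2 homology arms, and then delete asd2. Because failed rescue is only inferred, check it by also editing empty-vector cells on DAP.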